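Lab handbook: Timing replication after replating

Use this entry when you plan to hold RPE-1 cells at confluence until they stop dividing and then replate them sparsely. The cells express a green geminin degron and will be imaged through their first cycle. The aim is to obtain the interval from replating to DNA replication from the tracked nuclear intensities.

These cells are leaving quiescence, so reporter onset may precede detectable synthesis. In MCF10A cells after mitogen starvation, median EdU trails onset by roughly an hour in the first cycle. Whether this extends to RPE-1 or contact inhibition is unknown.

1. Image replated and cycling cells together under one onset rule, because cycling cells provide the reference in which both events roughly coincide.
2. During S-phase entry, finish with 15 minutes of 10 μM EdU to label synthesis directly.
3. Fix, stain and match nuclei to tracks, so each has a time since onset.
4. Plot median EdU by that time, with more than 50 cells per bin to steady the medians.
5. Compare when the curves clear background, using one criterion and replicates to make the comparison fair.

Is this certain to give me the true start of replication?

No. It shows when synthesis becomes detectable in the population, and cannot separate a late start from a slow one.

Record onset as S-phase entry if EdU rises at onset in both cultures. Otherwise, record it as APC/C-Cdh1 inactivation, the event the reporter marks.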